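On a coverslip of mixed rat brain cells stained with the lectin IB4, round microglia shine while their branched counterparts can barely be seen. Counting the bright cells underestimates this immune population, and lowering the threshold admits background. An antibody that labels both shapes is needed.

A short PCR target for papillomavirus integration is similarly selective. It registers a disruption of the viral genome within its own stretch, but misses others, so several targets are needed. In each case, a test that works well on one form gives false reassurance about the rest.

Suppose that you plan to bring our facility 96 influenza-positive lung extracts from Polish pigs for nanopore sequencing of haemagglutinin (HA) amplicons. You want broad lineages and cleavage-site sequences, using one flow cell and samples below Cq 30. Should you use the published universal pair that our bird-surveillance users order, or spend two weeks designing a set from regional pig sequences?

Our instrument reads only what your primers amplify. They occupy the position of the stain or short target, and divergent swine HAs could be the dim cells or unseen breaks. You would pay for empty barcodes and might take the surviving lineages for the whole population.

We recommend spending the two weeks. Universal HA primers validated largely on avian influenza can give sequence from only about 15% of European swine swabs, with failures even among strong positives. Poor fit is probably responsible. Adding a lineage-specific pool brings cumulative success to about 75%. The evidence is limited, and for lung extracts on nanopore the same loss is a suspicion to test.

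Instead of making one pair more degenerate, design separate pairs for avian-like H1, human-like H1, pandemic H1 and H3. Keep products to 180–230 bases, match the 3′ ends closely, and pool at 0.2 µM per primer. Send us a pilot containing every lineage, amplified both ways, so that we can confirm recovery with short-read settings before you commit the plate.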